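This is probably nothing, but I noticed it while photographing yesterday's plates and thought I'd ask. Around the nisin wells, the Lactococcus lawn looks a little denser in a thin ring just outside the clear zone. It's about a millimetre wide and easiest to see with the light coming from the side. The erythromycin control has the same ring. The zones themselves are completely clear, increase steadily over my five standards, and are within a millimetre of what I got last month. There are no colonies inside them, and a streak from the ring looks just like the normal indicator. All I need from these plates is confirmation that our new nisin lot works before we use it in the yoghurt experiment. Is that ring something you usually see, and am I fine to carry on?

Yes, that ring is common in diffusion assays, and you're fine to carry on. Cells just outside the zone have little competition on one side, so they get extra nutrients diffusing from the cleared agar and grow a bit more densely. With Lactococcus, the empty agar probably helps by taking up some of their lactic acid too. Side lighting makes that slight extra thickness stand out.

Seeing the same ring around erythromycin shows that it isn't peculiar to your nisin, and the clear zones and normal streak give you no reason to suspect resistance or contamination. Your five standards increase steadily and match last month's within a millimetre, which is the confirmation you needed that the new lot works. There's no need to repeat the plates.

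Measure to the edge of the clear area, on the inner side of the ring, and use the same lighting each time. File the photographs with the lot number so that you have a reference for the next batch.

For the yoghurt experiment, make up the stock just as you did for these plates. Nisin keeps best in dilute acid, commonly 0.02 M HCl, stored cold. When calculating the dose, check whether your figures refer to pure nisin or to the commercial powder, which is often only about 2.5% nisin.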